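Read the chromatogram hastily, and you would say that a sugar chain has no terminal galactose, because a galactose-removing enzyme leaves its peak unmoved. But some zebrafish egg chains end in one galactose stacked on another, and the usual bovine enzyme cannot remove that cap, however well it digests ordinary controls.

Microscopists have a similar difficulty. The marker S100B reveals nearly all the astrocytes at the centre of the tract joining a mouse's brain hemispheres. Farther out, many astrocytes lack it and drop out of the count. In both cases, success with the familiar form hides a failure with another.

So consider this proposal.

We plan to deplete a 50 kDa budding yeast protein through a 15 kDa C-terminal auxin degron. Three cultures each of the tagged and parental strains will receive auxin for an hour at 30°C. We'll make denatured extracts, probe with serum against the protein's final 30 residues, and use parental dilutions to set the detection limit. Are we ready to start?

Notice that every control contains the original form, while the claim concerns a modified one. If modification spoils recognition, the controls all pass and the sample seems empty. Those dilutions are our ordinary sugar chains, our central astrocytes. The fusion could be untouched, and we would announce its destruction.

So, not yet. A polyclonal against a complete short tail can stop binding when you extend that tail with a tag. All the residues remain, and unfolding doesn't help, perhaps because the antibodies need a free terminus. We don't know how common this is, so test your serum.

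Add tagged cultures without auxin, and probe a second blot with an antibody directed elsewhere in the protein. Use whichever shows the 65 kDa fusion, and set your detection limit by diluting that untreated tagged extract.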